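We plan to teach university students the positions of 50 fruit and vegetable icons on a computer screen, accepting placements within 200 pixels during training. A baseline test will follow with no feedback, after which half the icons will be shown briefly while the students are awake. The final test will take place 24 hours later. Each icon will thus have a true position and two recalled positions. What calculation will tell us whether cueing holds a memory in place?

Call the true position T, the baseline placement B and the final placement F. Because training accepts approximate answers, B usually misses T by some distance r. Nothing corrects this miss, and it persists: F lies nearer B than T in around three quarters of cases. It therefore makes sense to describe F as B plus a movement of length m. Holding a memory in place means making m small.

Let θ be the angle between that movement and the direction from T to B. The final error is then

|F − T| = √(r² + m² + 2rm cos θ).

This mixes the movement with its direction and the original miss. Subtracting r recovers m only when the movement points straight away from the target. For a small sideways movement, the difference is approximately m²/(2r). With r = 120 pixels and a sideways movement of 50, the exact final error is 130, so only 10 pixels of change register. A cue that prevented the whole movement would get credit for a fifth of it.

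The solution is to calculate m directly from the coordinates:

1. Specify m, called drift, as the primary outcome before comparing conditions.
2. Remove icons whose baseline placements are wild guesses, since B then represents no remembered position.
3. Match cued and uncued icons on r.
4. For each icon, compute drift as √[(Fx − Bx)² + (Fy − By)²].
5. Compute error as √[(Fx − Tx)² + (Fy − Ty)²].
6. Average each score per student and condition, and make paired comparisons.

Error remains necessary because an icon with zero drift is still wrong by r. The geometry also leaves statistical sensitivity unsettled, and it is silent on where the lasting offset comes from. Students may simply be learning their baseline response, so small drift cannot certify that the trained memory was preserved.

Read lower drift for cued icons as greater stability of the baseline answer, and claim better accuracy only if error is lower too.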